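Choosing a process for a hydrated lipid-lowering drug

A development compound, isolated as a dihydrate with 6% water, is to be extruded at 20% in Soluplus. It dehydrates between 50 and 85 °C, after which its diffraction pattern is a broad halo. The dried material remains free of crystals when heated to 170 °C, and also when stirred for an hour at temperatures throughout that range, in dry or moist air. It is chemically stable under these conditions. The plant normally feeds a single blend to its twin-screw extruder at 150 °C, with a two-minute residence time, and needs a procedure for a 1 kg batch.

The order of feeding matters when dehydration produces disorder that is soon lost. A drug of that kind can crystallize again in the early barrel zones while the polymer is still stiff. It is better introduced separately, into carrier that has been melted and cooled, immediately upstream of an intensive kneading block.

The present compound stays amorphous across the whole processing range for far longer than it will spend in the machine. It will still be disordered when the Soluplus becomes fluid, so the plant's ordinary procedure is appropriate.

1. Calculate the charge as dry batch mass × drug fraction / (1 − water fraction). For this batch, 1,000 × 0.20 / 0.94 gives 213 g of dihydrate, to be combined with 800 g of Soluplus on a dry basis.

2. Sieve the powders and tumble them together. Assay samples from several positions to verify that the blend is even.

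3. Fit the standard screw, with conveying elements at the intake and kneading blocks in the hot section. Keep the throat cool so that the powder does not cake, and raise the subsequent zones to 150 °C.

4. Open a vent after the kneading section, since trapped steam would foam the strand.

5. Feed the blend steadily through the main throat. Discard the output until torque and die pressure settle, and confirm that the melt remains below 170 °C.

6. Cool the strand and seal it in moisture-proof containers.

7. Examine early, middle and late portions by diffraction and polarized light microscopy. Use calorimetry to look for a single glass transition, because an amorphous drug may still be poorly mixed with its carrier. If the product is uneven, increase kneading or reduce the loading.

8. Measure potency, impurities, remaining water and dissolution, and begin storage testing. Resistance to crystallization during processing does not establish stability over months.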